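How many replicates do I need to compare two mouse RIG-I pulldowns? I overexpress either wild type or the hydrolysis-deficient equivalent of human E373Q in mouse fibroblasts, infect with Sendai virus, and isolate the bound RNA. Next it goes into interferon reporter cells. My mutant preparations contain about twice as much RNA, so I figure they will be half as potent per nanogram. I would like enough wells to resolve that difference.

Design the assay to distinguish the mutant sample from background, because it may have almost no activity. Your twofold estimate assumes that the mutant collects the usual viral RNA plus some host RNA. However, hydrolysis is how RIG-I escapes host duplexes. Without it, the protein apparently becomes tied up on ribosomal RNA and largely misses viral ligands. This expectation comes from overexpressed human RIG-I, so run a mouse pilot as follows before settling replicate numbers.

1. Prepare two negative pulldowns from infected fibroblasts, one with an unrelated protein and one with RIG-I that cannot bind RNA. These set your baseline.

2. Add the equivalent of K270I if you can. This ATP-binding mutant cannot signal, but it should recover RNA about as stimulatory as wild type does, which separates the two kinds of ATPase defect.

3. Measure recovered RNA and protein. Compare the 28S:18S ratio of each eluate with its input, since selective 28S enrichment points to trapping on ribosomes.

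4. Transfect matched amounts, beginning around 250 ng per well of a 24-well plate, beside serial dilutions of wild-type RNA. Subtract the baseline and calculate A, the wild-type mass giving the same response divided by the mutant mass used.

5. Multiply A by Y, the mutant's RNA yield per recovered protein relative to wild type. Your dilution model predicts a product near one. A far smaller value means that stimulatory RNA is missing. For baseline readings, use the lowest detectable wild-type dose to set an upper bound.

6. Assay viral RNA in inputs and eluates, because a constitutively active mutant could induce interferon and reduce the infection itself. Also transfect a mixture of both preparations to see whether the mutant sample inhibits the reporter.

Strong signaling in the mutant-expressing fibroblasts would not show that viral RNA was captured. Such a mutant can respond to host RNA that your wild-type reporter cells ignore.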